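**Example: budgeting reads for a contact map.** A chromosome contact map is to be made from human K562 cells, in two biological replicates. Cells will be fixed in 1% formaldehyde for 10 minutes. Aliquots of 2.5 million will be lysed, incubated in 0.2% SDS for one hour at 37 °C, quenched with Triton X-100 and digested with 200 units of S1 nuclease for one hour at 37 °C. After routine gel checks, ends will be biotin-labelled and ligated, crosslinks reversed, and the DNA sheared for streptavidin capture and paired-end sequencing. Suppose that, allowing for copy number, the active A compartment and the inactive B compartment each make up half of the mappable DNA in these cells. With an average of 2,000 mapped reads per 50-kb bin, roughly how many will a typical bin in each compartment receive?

Because the compartments contain equal amounts of mappable DNA, their mean coverages must sum to 4,000 reads per bin. The split depends on whether each yields ligatable ends at a similar rate per kilobase.

The main concern is that S1 might cut open chromatin more readily, enriching the A compartment. A twofold preference would give about 2,670 reads in A and 1,330 in B. That would require a twofold difference averaged over whole 50-kb bins, however, and highly accessible promoters and enhancers occupy only a few percent even of active chromatin. Most DNA in both compartments is nucleosomal, with a similar density of linkers. The chromatin here has also spent an hour in 0.2% SDS, which strips or denatures many proteins and loosens the lightly fixed structure, reducing native differences in accessibility before the enzyme arrives. S1 then has an hour to cut linkers and other exposed DNA throughout the nucleus. Local preferences may remain, but they should largely average out at this bin size.

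A related concern is the preference of S1 for single-stranded DNA, which could favour transcription bubbles and R-loops in active regions. These are sparse compared with the cuts needed to fragment the genome for a contact map. At high enzyme doses, S1 also cleaves duplex DNA at nicks and transiently unpaired sites, and a gel showing bulk fragmentation indicates that such widespread cutting supplies most of the ends.

A typical bin should therefore receive roughly 2,000 reads in either compartment, allowing for copy number, with A and B each taking about half of the total. Individual bins will vary with mappability and GC content, but no extra sequencing needs to be budgeted for a depleted B compartment.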